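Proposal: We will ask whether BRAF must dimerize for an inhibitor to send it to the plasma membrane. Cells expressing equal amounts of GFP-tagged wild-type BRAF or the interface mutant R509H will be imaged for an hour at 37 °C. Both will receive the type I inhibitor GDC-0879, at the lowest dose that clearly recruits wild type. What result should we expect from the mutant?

Review: The argument relies on one alteration disabling exactly one activity. Activities often depend on common parts, however, so several can fail together while the intended one takes all the blame. In fly motor neurons, prolonged silencing of one transmitter-release gene also lowers its partners, possibly through coordinated regulation, and the defect can't be assigned to the target alone.

Here you mean to remove dimerization, and you need drug binding to survive. In fact R509H weakens type I inhibitor binding to the isolated kinase domain about four- to sevenfold, although it spares type II binding. At a barely sufficient dose, I would expect less recruitment whether or not dimers matter, and you could report a requirement that doesn't exist.

Before imaging, please measure GDC-0879 binding to both purified kinase domains by displacement of a fluorescent ATP-site tracer, determining the tracer's affinity for each. Replace the single dose with a series extending well past any shift, and follow dimerization over that series. Attribute lost recruitment to lost dimers only at doses where the mutant stays monomeric and cellular drug occupancy matches that of wild type.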